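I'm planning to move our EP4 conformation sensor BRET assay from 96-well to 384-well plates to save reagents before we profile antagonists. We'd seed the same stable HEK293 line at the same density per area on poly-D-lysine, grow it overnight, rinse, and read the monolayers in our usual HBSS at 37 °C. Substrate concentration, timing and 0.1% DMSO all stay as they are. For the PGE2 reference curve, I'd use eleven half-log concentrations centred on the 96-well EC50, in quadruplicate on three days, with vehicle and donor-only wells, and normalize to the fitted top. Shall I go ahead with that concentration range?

A cell settling into the smaller well lands on the same coating, with neighbours at the same spacing, and has the same night to attach. Because the line is stable, it should reach morning carrying about as much sensor as before. Evaporation matters more in small wells, but one night in a humidified incubator gives it limited opportunity.

Next come the rinse, the warm HBSS and the substrate. Could the rinse dislodge more cells? It might, although poly-D-lysine helps hold them, and modest losses reduce donor and acceptor light together. The smaller monolayer will also give fewer photons. Both effects should chiefly add scatter to the ratio without moving the midpoint, and quadruplicates on three days will show how much.

Now PGE2 arrives. Does each molecule face a greater chance of being taken out of solution by receptors? That depends on cells per volume. At ordinary working volumes, growth area and liquid volume shrink by similar factors, so any depletion should resemble what is already built into the 96-well EC50. The molecule does meet relatively more plastic, but PGE2 is mostly ionized at this pH, making a large new adsorption loss unlikely. Mixing may be somewhat slower in a narrow well, yet the receptor has the same time to respond, at the same temperature and DMSO concentration.

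How large a shift could the series absorb? Eleven half-log points span five log units, reaching about 300-fold either side of the old EC50. With a Hill slope near one, that runs from roughly 0.3% to 99.7% of the response. Even a tenfold loss of potency, more than these changes are likely to cause, would leave the highest concentration at about 97%. The fitted top would still be well enough defined for normalization, with vehicle wells anchoring the baseline and donor-only wells accounting for bleed-through.

The receptor sees essentially the same assay, and the series has ample room for the differences that remain. Go ahead with that concentration range as planned.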